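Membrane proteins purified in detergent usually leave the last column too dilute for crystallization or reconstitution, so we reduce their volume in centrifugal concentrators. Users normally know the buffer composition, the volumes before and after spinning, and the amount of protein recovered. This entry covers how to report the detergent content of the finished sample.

1. Record the concentrator model, membrane material, cutoff and starting detergent concentration. Retention depends on these, and cannot be read from micelle mass versus cutoff.
2. Choose a matching concentration factor, cf, where zero means free passage and one means complete retention. For DDM near 0.5 mM, expect about zero on 50 kDa PES Vivaspins, and roughly 0.6 on 30 kDa PES Vivaspins or 30 and 50 kDa cellulose Amicons. A wrong choice can cause a severalfold error.
3. Calculate free detergent as initial × [1 + cf × (n − 1)], with n the fold concentration. Multiply by the retentate volume to obtain the amount.
4. Add protein-bound detergent, because it stays in any device that retains the protein. It is usually below 2 g per gram of protein but can dominate.
5. Spin buffer alone identically, since the suggested factors have limited support. Assay feed, retentate and filtrate, confirm that the amounts balance, and calculate cf = (final − initial) / [(n − 1) × initial].
6. Assay the real sample where possible, because abundant protein, lipid or fouling may increase retention.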